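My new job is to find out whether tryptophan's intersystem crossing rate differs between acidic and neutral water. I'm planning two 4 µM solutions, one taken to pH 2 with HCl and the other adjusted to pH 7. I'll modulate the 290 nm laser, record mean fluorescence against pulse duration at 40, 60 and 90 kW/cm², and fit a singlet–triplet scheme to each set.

That scheme can only produce falling curves, and my acid sample won't give one. After an initial decline lasting 200–300 ns, its fluorescence will grow over durations of 0.5–10 µs. This could offset the triplet decay, and I might mistake the result for slower crossing in acid.

I need 40 mM HEPES in that sample, which makes the growth negligible. I'll put it in the neutral one too, since without buffer the effect weakens with increasing pH but lingers at intermediate values. I'll set each pH last and use the appropriate fluorescence lifetime in each fit.

Why would longer pulses make the molecule brighter at all? Most plausibly, excitation lowers its pKa, so weakly emitting cations become more strongly emitting zwitterions. Buffer would then help by speeding proton exchange. Brighter rotamers might play a part as well, but HEPES works in either case.

I'll make both solutions with 40 mM HEPES and compare crossing rates once I've seen that neither curve turns upward at 90 kW/cm².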